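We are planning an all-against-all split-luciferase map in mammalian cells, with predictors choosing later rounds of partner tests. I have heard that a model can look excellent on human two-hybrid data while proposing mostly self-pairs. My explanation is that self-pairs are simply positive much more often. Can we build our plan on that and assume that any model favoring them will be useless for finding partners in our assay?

Your explanation is likely for the human two-hybrid map, where self-pairs are positive about forty times as often, but it is not proven, since predictors also differ in algorithms and inputs. For luciferase data, treat it as a reason to check. Such a model may also have good partners lower down. Count self-pairs in each top list and measure both positive rates. Then remove self-pairs from candidates and held-out positives, exclude training pairs, and recompute precision, scoring the diagonal separately. Choose your partner tests from whichever model leads after masking.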